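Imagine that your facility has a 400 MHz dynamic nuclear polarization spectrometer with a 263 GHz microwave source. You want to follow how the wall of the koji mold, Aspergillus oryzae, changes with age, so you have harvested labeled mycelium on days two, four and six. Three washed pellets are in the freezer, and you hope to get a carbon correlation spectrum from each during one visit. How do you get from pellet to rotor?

You reach for a mortar. A fungal wall looks as though it should soak up anything, but its polymers are densely packed and partly repel water. That is probably why you can stir hyphae in biradical indefinitely and gain nothing. Changing the magnet does not move the radical any closer.

So take about 5 mg from each harvest, add 50 µL of freshly made 10 mM AMUPol in 60:30:10 d8-glycerol/D2O/H2O by volume, and grind it in that liquid for ten to fifteen minutes. A quick knead is no substitute. Time goes as the inverse square of sensitivity, so losing a thirtyfold gain costs you nine hundred times the averaging.

Pack the wet material, cool it to about 100 K, and divide the microwave-on carbon signal by the microwave-off signal at 99–105 ppm. Measure the buildup there too, hoping for a few seconds. If only the glycerol is enhanced, grind again.

Thirty is a rough guide for 600 MHz, and evidence across fungi is thin, so measure each harvest on your own instrument before allotting the hours.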